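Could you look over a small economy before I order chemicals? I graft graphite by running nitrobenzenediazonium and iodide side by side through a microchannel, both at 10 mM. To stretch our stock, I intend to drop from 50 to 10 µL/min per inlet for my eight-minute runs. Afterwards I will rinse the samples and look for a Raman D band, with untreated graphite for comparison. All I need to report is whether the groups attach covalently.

Your question is only whether bonds form, and the D band reports bonding to the graphite lattice. Lowering the flow would matter if you needed thickness: in runs this short, slow flow leaves about 1 nm where intermediate flow gives roughly 2 nm mid-channel, and the D/G ratio is no gauge of that difference. A monolayer is still covalently attached, however, so it serves your purpose. Take spectra of the rinsed track and the untreated graphite with identical settings, and look for the increased D band. Go ahead at 10 µL/min and save four fifths of your reagent.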